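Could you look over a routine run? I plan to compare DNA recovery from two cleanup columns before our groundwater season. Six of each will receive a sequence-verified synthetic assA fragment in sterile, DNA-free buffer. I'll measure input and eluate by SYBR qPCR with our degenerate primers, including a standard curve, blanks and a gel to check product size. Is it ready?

A dye that counts everything, followed by a check on length alone, can pass off several products as one. With environmental DNA, broad assA primers can copy unrelated genes of similar size and inflate the count, even when a Sanger read matches. For that to happen, though, unrelated genes must be in the tube. Your only template is the verified fragment, so a band of the right length can be taken as assA, and your blanks and gel already cover contamination and primer dimers.

Go ahead as planned. Divide total copies eluted by total copies loaded, and compare the mean recovery of the two column types.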